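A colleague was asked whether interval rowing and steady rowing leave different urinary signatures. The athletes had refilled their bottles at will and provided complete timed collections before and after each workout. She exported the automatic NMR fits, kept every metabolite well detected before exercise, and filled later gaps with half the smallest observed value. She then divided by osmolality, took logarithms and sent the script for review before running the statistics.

The most important correction concerns the filter. Pre-exercise urine says little about what remains measurable after several bottles of water. Later gaps now hold a constant, which quadruples on division whenever osmolality falls to a quarter. The thirstier workout would acquire a signature of its own.

She should check assignments and fits in the thinnest urine and count results under the quantification limit per workout and collection. Metabolites that fail widely should go, or be limited to periods where they can be measured. Scattered low measurements can stay with flags, and nondetects should be censored.

The script also never asks whether concentrations follow dilution. She should plot them against osmolality on log scales, including within each workout and collection, where real responses are less likely to obscure the relationship. Slopes around one justify her division. Flat, narrowly spread compounds should be noted and studied without it. This takes judgment about slope uncertainty and assay precision, as there is no established threshold.

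After rerunning, she should question anything tracking inverse osmolality and compare concentration times volume across matching collections.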